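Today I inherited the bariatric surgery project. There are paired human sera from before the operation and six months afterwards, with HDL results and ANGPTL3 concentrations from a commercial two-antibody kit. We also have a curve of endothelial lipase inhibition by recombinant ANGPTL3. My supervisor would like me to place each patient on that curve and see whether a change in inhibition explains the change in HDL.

I cannot use the curve that way. It was made with cell-secreted protein, which is mostly trimer, and inhibition requires trimerisation. Most serum ANGPTL3 appears to be full-length monomer. The kit counts both, so it probably overstates trimers more than twofold, perhaps far more. Good parallelism or spike recovery would not expose this.

I need a sandwich that a monomer cannot complete. I will biotinylate part of one monoclonal for capture and label the remainder for detection. Since each chain has one epitope, signal requires an oligomer. I will try an N-terminal clone first, as that domain stays trimeric and active after cleavage. My calibrator will be wild-type protein checked by mass photometry, and for intact trimer I will divide ng/mL by 190 to get nM.

Then I have to demonstrate selectivity. I will separate pooled serum on Superdex 200 and measure trimer, total ANGPTL3 and ANGPTL3/8 in the fractions. I expect one early trimer peak, ANGPTL3/8 slightly later, and a larger overlapping monomer peak in the total assay, possibly followed by C-terminal fragments.

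I will repeat this with separate spikes. Wild type should lift the trimer peak, whereas trimerisation-defective L124A should lift the second total peak with little trimer signal. Monomer elutes surprisingly early in serum, so I will identify it by immunoprecipitation and blue native PAGE instead of size markers. Purified ANGPTL3/8 also needs testing, because its two ANGPTL3 chains could bridge my antibodies. If it reacts, I will correct for that or change clones.

Finally, I will relate HDL change to trimer change in fasting samples, reporting total, ANGPTL3/8 and the trimer-to-total ratio in matching units. Surgery might shift that ratio. I will not claim percentage inhibition in patients, and I will note that larger oligomers also register, monomer inactivity rests on mutants in vitro, and monomer predominance on few healthy donors.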